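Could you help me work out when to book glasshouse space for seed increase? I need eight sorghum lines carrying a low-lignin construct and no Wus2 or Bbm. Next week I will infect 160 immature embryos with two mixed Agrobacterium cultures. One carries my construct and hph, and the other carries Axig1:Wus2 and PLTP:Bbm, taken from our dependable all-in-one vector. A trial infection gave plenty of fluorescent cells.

Hold the booking and replace the second plasmid, or you may have no plants to grow. Your lines must arise from cells that received only the lignin construct, so they depend on WUS protein made by their neighbours. Axig1 is weak and probably supplies too little, although it serves a cell making its own. Use a plasmid with the strong PLTP promoter driving both Wus2 and Bbm. Fluorescence only confirms delivery. Direct evidence on the promoter is limited, so book once the new mixture gives shoots that PCR shows are trait-positive and morphogene-free.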